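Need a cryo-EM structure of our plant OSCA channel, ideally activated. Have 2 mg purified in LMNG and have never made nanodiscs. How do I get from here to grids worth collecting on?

I'd make nanodiscs, freeze half as your closed reference, and treat the rest with β-cyclodextrin, which extracts lipid to mimic membrane tension. This may give expanded rather than fully open OSCA, so reserve 0.7 mg for liposomes.

Start with MSP2N2 and soy polar lipids, dried and dissolved at 20 mM in 50 mM cholate. Practise on empty discs, then run 50 µg trials at dimer:MSP:lipid ratios of 1:4:300, 1:4:450 and 1:4:600 in 20 mM HEPES pH 7.5 and 150 mM NaCl. Keep final cholate near 20 mM and glycerol below 3%. After an hour on ice, add three portions of washed Bio-Beads, each 200 mg/mL, rotating at 4 °C for two hours, overnight, then two hours more. LMNG leaves slowly, so don't rush this.

Spin and run on Superose 6, looking for a symmetric peak containing both proteins and uniform particles by negative stain. Aggregates usually call for more MSP, and vesicles for less lipid. Scale the winner to 1 mg, remove empty discs using the channel's tag, and expect perhaps 20 to 40% recovery.

Titrate methyl-β-cyclodextrin, which is more soluble, at 5, 15 and 50 mM, sampling at one hour, four hours and overnight. Take the strongest treatment that leaves discs intact, repeat gel filtration and freeze that day. Apply 3 µL at 1 to 3 mg/mL to glow-discharged R1.2/1.3 gold grids, blotting for 3 to 5 seconds at 4 °C and 100% humidity. Graphene oxide helps if you're short of material. Commit to collection once a few hundred movies give varied views with visible helices, and use symmetry expansion because the subunits may differ.

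If the pore stays closed, try small liposomes, which can hold OSCA1.2 open but need much more data. An activating mutant, confirmed by patch clamp, is the other good fallback. A longer shot is discs of the high-melting lipid DSPC, mixed at room temperature before cold detergent removal. These favor expanded MscL, possibly because underfilled discs generate tension. The effect may not carry over to OSCA, so check a small dataset against your closed reference first.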